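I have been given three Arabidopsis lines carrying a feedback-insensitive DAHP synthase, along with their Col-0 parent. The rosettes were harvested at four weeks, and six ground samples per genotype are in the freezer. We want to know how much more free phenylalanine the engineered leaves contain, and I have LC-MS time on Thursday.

Ordinarily I would extract in methanol:chloroform and split the phases with water, but that turns about half the arogenate into phenylalanine. These lines probably accumulate arogenate while Col-0 has little, so only their readings would be badly inflated, possibly sixfold. I will split the phases with cold 1% 2-amino-2-methyl-1-propanol at pH 10, freeze-dry the upper layer, and redissolve it in 80% methanol with 1 mM NaOH. Because arogenate also yields phenylalanine ions inside the spectrometer, I will separate the two by zwitterionic HILIC and integrate only the peak matching my phenylalanine standard's retention time.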